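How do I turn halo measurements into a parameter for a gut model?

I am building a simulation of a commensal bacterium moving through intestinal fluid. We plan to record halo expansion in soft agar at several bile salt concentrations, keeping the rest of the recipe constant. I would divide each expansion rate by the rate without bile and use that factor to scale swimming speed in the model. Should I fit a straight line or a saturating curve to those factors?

The detail that matters is your constant recipe, with the same amount of agar at every bile dose. As little as 0.1% bile salts can soften 0.3% LB agar and produce wider halos. Your factor might therefore carry lower gel resistance or surface wetting into the model as swimming speed. Halo measurements cannot separate those from a change in the cells, whichever curve you fit.

Work in this order.

1. Pour uninoculated gels at every dose, including zero and the lowest, and bring them to assay temperature. Place identical small beads on them and measure the distance sunk after a fixed time. This is the essential check, because it tests the medium with no bacteria involved.

2. Leave the recipe alone at doses that match the control. Wherever the gel is softer, try adding agar in small increments until the bead depth matches. Do this for each dose separately. Never use halo expansion as the target, or you will force your factor to one.

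3. Inoculate control, unadjusted and matched plates from the same culture. Extra expansion that goes away with matching probably came from softening. Anything left over still needs the next two steps.

4. Measure growth rates with and without bile at each dose, since a halo expands through multiplication as well as movement.

5. Film cells kept in broth at those doses, and extract their speed and the fraction that swim. Keep bile present throughout, as a response may fade on removal. Filming takes the gel out of the measurement, though it misses chemotaxis, so any chemotaxis term in your model needs its own data.

Fit the speed parameter to the filmed speeds, and let those data choose the curve. If they are flat across doses, keep speed constant in the simulation and report any halo increase separately as spreading of undetermined origin.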